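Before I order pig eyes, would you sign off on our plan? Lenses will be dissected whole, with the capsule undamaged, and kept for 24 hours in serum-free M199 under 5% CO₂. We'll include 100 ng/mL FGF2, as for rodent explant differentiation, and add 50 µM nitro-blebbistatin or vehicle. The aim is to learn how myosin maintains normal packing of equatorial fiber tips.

I'd add a preliminary run. One of your concentrations was selected to force a transition, yet your question concerns a steady state. Whenever the background medium drives the trait under study, the comparison tells you how a drug acts on already altered tissue.

FGF2 influences tip packing in mice. If pigs respond similarly, your vehicle lenses will be too tightly packed, and you could miss or misjudge myosin's contribution. That is a suspicion, since the mouse evidence is largely qualitative and stops short of your dose.

For intact mouse lenses, about 1 ng/mL suffices for a day, and as little as 5–25 ng/mL tightens packing and further suppresses protrusions. Set the explant recipe aside and test 0, 0.5, 1 and 5 ng/mL, widening the range if none matches pig lenses fixed at dissection. Compare equivalent zones from the fulcrum. Next, find where nitro-blebbistatin becomes toxic in the chosen medium and work below that. Include 40 µM and lower, because 40 works in mice while your 50 makes their fibers abnormal.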